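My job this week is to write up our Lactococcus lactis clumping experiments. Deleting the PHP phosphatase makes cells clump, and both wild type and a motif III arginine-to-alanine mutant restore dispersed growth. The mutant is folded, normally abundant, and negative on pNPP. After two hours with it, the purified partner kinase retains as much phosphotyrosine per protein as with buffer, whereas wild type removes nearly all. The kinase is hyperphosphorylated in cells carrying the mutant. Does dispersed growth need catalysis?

Rescue can mislead when a mutant has been called inactive from pNPP or peptides alone, because a metal-site histidine mutant can fail those assays and still dephosphorylate its kinase. Here, though, our arginine mutant has already had a long incubation with the kinase itself and left it phosphorylated, under conditions where wild type worked. The cellular phosphorylation agrees.

I can therefore read the complementation in the ordinary way. I'll write that the results support a noncatalytic role for this phosphatase in keeping cells dispersed, and move on to the figure.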